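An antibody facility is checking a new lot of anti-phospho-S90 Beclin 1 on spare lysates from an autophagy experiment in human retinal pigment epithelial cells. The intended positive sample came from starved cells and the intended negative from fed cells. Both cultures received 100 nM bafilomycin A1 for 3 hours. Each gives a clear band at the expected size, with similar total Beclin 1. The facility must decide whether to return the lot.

**1. Does the band in the fed sample show that the antibody is nonspecific?**

No. Besides blocking lysosomal degradation, bafilomycin at this exposure can induce S90 phosphorylation in fed cells. That sample is not a valid negative control, and a good antibody could give exactly this result.

**2. Which samples should decide whether the lot is kept?**

Prepare fed and starved cells, each with and without the drug, and calculate P = phospho-S90/total Beclin 1. Judge the antibody on the drug-free pair, expecting a weak fed band and P(starved)/P(fed) above 1. If doubt remains, compare tagged wild-type Beclin 1 with the nonphosphorylatable S90A mutant, which a specific antibody should not detect.

**3. How can the facility trace the original band to its cause?**

Calculate P(fed with drug)/P(fed), since the effect's size in these cells is unknown. Also pretreat separate fed cultures with 5 mM N-acetylcysteine for 1 hour, then add drug or vehicle. Loss of the induced band would implicate reactive oxygen species, an explanation that still has only limited support.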